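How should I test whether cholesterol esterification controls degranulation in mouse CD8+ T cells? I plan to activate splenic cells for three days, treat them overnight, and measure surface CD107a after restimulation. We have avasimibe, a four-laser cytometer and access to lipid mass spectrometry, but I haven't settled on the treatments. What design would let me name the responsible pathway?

Best answer: Naming a pathway from an inhibitor requires that the inhibitor have no other route to your readout. Processes that depend on membranes offer many routes, because many enzymes supply their lipids, and a drug can disturb a second one while the cells look healthy.

Degranulation requires membrane fusion, and avasimibe has such a second action. In activated human CD4+ cells, it reduces glucosylceramide synthase activity, leaving the plasma membrane richer in ceramide and poorer in hexosylceramide. The evidence is limited, and for mouse CD8+ cells this is only a suspicion. If it carries over, you could overestimate the role of esterification.

So measure those two lipids along with esters and free cholesterol, and assay the synthase in lysates, at your own dose and duration. If sphingolipids and activity hold steady, this confound is unlikely.

For CD107a, run vehicle and avasimibe beside eliglustat, a selective synthase inhibitor, and pactimibe, an esterification inhibitor that spares the synthase in human cells. Use non-toxic doses, with pactimibe and avasimibe lowering esters equally. Favour esterification if pactimibe repeats the effect without shifting sphingolipids and eliglustat doesn't repeat it.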